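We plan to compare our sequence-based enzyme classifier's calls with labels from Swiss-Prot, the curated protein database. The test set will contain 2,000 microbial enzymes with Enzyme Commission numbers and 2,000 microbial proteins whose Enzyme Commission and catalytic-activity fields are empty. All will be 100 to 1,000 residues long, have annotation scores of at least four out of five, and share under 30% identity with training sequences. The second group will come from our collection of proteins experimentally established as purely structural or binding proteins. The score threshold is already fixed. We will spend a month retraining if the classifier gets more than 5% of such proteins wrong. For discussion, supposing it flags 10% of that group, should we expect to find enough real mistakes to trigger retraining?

Flagging 10% of the second group means 200 proteins, and retraining needs more than about 100 of those to be real mistakes. So I need to know whether anything could explain away half the flags.

My first concern is that an empty catalytic-activity field does not prove that a protein lacks activity. Any hidden enzymes would also concentrate among the flags, because the classifier is built to find them. Suppose it detects 90% of enzymes and its true false-positive rate is just 5%. Reaching 10% would require a hidden enzyme fraction of 5 divided by 85, or about 6%, which is nearly 120 proteins. Lower sensitivity on these distant sequences would require even more. I could believe that of proteins chosen only for their empty fields. These, however, are well annotated and experimentally established as structural or binding proteins. A few may have an undiscovered catalytic role, but one in seventeen seems unlikely. Even at 2%, the real error rate would remain above 8%.

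Some binding proteins retain an enzyme's fold after losing its catalytic residues, and these could attract many flags. But calling them enzymes is a real mistake, and this is the population for which the 5% limit was set, so they rightly count.

Could chance close the gap? The standard error on 10% of 2,000 is about 0.7 percentage points, giving a 95% interval of roughly 8.7% to 11.3%. Related proteins within the test set would make the errors less independent, but even an effective sample of 500 leaves the lower limit above 7%. With the score threshold already fixed, there is no tuning on the test set to bias that estimate.

Yes, I would expect enough real mistakes to trigger retraining, and I am fairly confident of it. The experimental evidence behind the second group makes it likely that most of the 200 flags would be true errors, so go ahead with the comparison as planned.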